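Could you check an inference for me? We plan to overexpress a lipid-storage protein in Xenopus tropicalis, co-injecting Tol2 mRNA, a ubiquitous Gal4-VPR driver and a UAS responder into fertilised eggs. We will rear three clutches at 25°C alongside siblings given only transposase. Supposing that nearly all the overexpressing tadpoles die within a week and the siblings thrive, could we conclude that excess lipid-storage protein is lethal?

Your groups differ in the expression machinery as well as the cargo. When that machinery is made continuously throughout an animal, any injury it causes is easily credited to the gene under study.

Here only the experimental tadpoles make Gal4-VPR, so a harmless cargo could look lethal. In zebrafish, 15 pg of ubiquitous Gal4-VPR plasmid with Tol2 kills nearly every embryo, whereas QF-VPR spares most. That implicates the Gal4 DNA-binding domain, but the mechanism is unknown, and in frogs it is only grounds for suspicion.

Before concluding anything, inject the driver without the responder, and a frameshifted driver, both with transposase. Leaving transposase out can hide the toxicity. If the intact driver kills while the frameshift and transposase alone do not, the driver protein is responsible. Larger groups won't help then. Move both experimental and control animals to QF-VPR with QUAS, or to an inducible driver, and find a tolerated dose before testing your cargo.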